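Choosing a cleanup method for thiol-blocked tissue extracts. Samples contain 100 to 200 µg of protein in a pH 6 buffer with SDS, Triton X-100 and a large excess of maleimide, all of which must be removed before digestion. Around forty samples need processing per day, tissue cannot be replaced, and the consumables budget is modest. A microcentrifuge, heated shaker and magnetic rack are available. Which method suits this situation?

I'd use SP3 on carboxylate magnetic beads. It removes SDS, Triton and free maleimide, costs little per sample and lets you clean up forty samples in a few hours with your equipment.

1. Shear any viscous extracts, since DNA clumps the beads, and adjust to about 1 mg/mL protein in 1.5 or 2 mL low binding tubes.
2. Keep the samples at pH 6. Although protocols usually specify pH 7 or above, ethanol drives denatured protein onto the beads efficiently at pH 6, even with SDS, Triton and 100 mM N-ethylmaleimide present. Raising the pH with excess maleimide present encourages lysine modification.
3. Add water rinsed beads at 10:1 by weight, or 1 to 2 mg per sample.
4. Add ethanol to 60 to 70% and shake at 1,000 rpm for 10 minutes at room temperature.
5. Collect on the magnet and wash four times with 1 mL of fresh 80% ethanol, resuspending each time. Change tubes at the last wash to limit Triton carryover.
6. Remove the ethanol without drying the beads hard. Reduce and label if required, then digest overnight at 37 °C with trypsin at 1:50 in 100 to 200 µL of 50 mM HEPES, pH 7.5.

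Work in batches that fit your rack. Because the tissue is irreplaceable, trial the method on spare tissue in the same buffer, checking yield and looking for Triton's polymer peaks, spaced 44 Da apart. Process only half of each real extract where possible, and keep supernatants and washes until yields are confirmed.

S-Trap columns are a good alternative if the beads clump persistently, but they cost considerably more at this throughput. Acetone precipitation, with four volumes at −20 °C overnight, is cheapest, although pellets can be lost, retain detergent or resist dissolving. I'd avoid FASP, which is slow and clears Triton poorly.

If bead cost becomes limiting, process just 50 µg per sample. That is ample without enrichment and leaves a reserve.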